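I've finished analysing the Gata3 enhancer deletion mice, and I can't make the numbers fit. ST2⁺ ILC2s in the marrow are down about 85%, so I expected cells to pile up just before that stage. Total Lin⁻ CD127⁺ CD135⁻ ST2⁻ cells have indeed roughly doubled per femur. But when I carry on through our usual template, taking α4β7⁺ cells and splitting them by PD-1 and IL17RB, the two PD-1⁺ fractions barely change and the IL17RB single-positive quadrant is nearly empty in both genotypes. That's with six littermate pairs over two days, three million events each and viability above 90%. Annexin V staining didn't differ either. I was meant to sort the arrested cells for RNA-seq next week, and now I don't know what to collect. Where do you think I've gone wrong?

Your α4β7 gate is most likely discarding the arrested cells. α4β7 falls as IL17RB appears and stays low as PD-1 is lost, so your template misses most late ILC2-committed precursors, the stage just before ST2. That would explain both the doubled parent population and the nearly empty quadrant in both genotypes.

Go back to your existing files and plot PD-1 against IL17RB directly on Lin⁻ CD127⁺ CD135⁻ ST2⁻ cells. Calculate cells per femur for each quadrant, split by α4β7, and see which accounts for the excess in each littermate pair. An expanded IL17RB⁺ PD-1⁻ population with little α4β7 would fit a block after the PD-1⁺ precursor stage, and would be your sort target.

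If the excess is double-negative instead, the cells may have stalled before expressing IL17RB, or may have diverted towards ILC1 or ILC3 fates. ST2 is a GATA3 target, so some could also be ILC2s that have simply lost the marker. One stain this week adding IL18Rα, CD25, Sca-1, ICOS, CD90, GATA3, T-bet and RORγt should help separate these. Sca-1 and ICOS support ILC2 lineage but also appear on precursors. High CD25 with loss of IL18Rα favours mature ILC2s, whereas T-bet or RORγt suggests diversion. If none of these markers is present, check for B cell precursors leaking through the lineage gate.

For next week, if the reanalysis agrees, sort Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells without an α4β7 gate. IL18Rα persists through commitment and is normally lost only after ST2 appears. Take PD-1⁺ precursors from both genotypes and wild-type ST2⁺ ILC2s as references. Collect the matching wild-type fraction too, pooling mice if necessary, or you'll confound genotype with stage. Aim for three or four replicates of 500 to 2,000 cells, sorted straight into lysis buffer for a low-input kit.

If no clean population emerges, run hashtagged single-cell RNA-seq on the whole Lin⁻ CD127⁺ CD135⁻ gate. Either way, put some spare cells on OP9-DL1 with IL-7 and SCF for five days. Markers alone don't prove commitment, and showing that the wild-type fraction makes CD25⁺ ICOS-high ILC2s while the mutant stalls would be your best evidence of arrest.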